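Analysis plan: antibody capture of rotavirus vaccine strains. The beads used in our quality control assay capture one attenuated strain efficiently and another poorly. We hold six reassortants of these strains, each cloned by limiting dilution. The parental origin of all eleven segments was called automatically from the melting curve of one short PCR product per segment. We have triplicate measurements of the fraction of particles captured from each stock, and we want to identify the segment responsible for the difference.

The melting calls will be treated as provisional. A well can be founded by several particles, and unequal amplification or a weak melting shoulder can conceal a segment's second version. A short amplicon also reveals nothing about mutations elsewhere. Simply matching calls to capture could therefore credit the wrong segment.

1. Most importantly, we will sequence every segment from the passages used in the bead assay, together with our own parental stocks. We will examine raw reads wherever the parents differ, because a consensus hides minorities. Both alleles at several sites along a segment indicate a mixture, even if the other ten segments are pure.

2. We will measure detection limits for each segment by typing known parental blends. Sanger sequencing generally needs a minority of roughly 15–25%, so clean traces alone cannot establish purity.

3. We will calculate the hidden proportion needed to explain each result as f = (observed − low)/(high − low). Low and high are the parents' captured fractions on a linear scale, and observed is the stock's lower confidence bound. Mixture will be dismissed only when f clearly exceeds the measured limit. The formula requires an additive readout, since regrowth or a saturating signal can let much rarer particles dominate.

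4. We will plaque-purify the informative stocks, then genotype several subclones of each and repeat the capture assay. Differences among subclones will suggest a mixed stock.

5. We will list all departures from the parental sequences and compare reassortants from independent crosses, including the reciprocal genotype. Subclones share their founder's mutations, and even independent isolates can inherit a variant from a parental stock.

We will accept a segment when capture consistently follows it across verified clones. Otherwise, we will report that the detected genotype implicates it, with mixture and additional mutations unexcluded. How often mixtures change phenotypes is poorly known, and step 4 tests this for our stocks.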